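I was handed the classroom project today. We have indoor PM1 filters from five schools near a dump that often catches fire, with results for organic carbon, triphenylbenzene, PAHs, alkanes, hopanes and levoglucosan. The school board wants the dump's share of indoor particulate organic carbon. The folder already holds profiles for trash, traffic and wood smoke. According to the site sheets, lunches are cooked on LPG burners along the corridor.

Those burners belong in my mass balance. Their carbon is probably tiny, but their PAHs could be substantial, and trash would need lots of extra carbon to mimic them. I can't expect triphenylbenzene alone to outweigh the shared markers.

I'll include LPG from the start, borrowing a natural gas profile if needed, then rerun with just that removed. Trash could grow by half or so, though I have little evidence indoors and must check. Similar R² or less leftover carbon won't persuade me to drop LPG. I'll also examine triphenylbenzene for overprediction.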